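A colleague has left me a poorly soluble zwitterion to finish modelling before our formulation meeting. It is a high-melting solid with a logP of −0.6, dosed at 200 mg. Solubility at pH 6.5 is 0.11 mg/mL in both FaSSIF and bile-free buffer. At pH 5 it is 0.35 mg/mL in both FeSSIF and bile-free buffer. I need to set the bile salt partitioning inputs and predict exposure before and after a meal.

Most people would start with the standard media results, and here that is the right choice.

Those media can mislead when a lipophilic zwitterion is carried mainly in micelles. Adding oleic acid may then halve fasted solubility and shift fed solubility in either direction, so standard coefficients can undersell the food effect. That situation calls for media with and without oleic acid and cholesterol, fitted separately.

My compound has a logP of −0.6, and even the 15 mM bile salt in FeSSIF dissolves no more than buffer at the same pH. Its low solubility probably reflects a stable crystal, and pH accounts for the difference between media. There is no appreciable micellar contribution for fatty acid to reduce.

I will therefore use the existing data. In the usual model, each form's aqueous solubility is multiplied by 1 + K·B/55.6, where K is its partition coefficient and B is bile salt molarity. That factor is effectively one here. I will enter negligible partitioning, confirm that the pH-solubility curve reproduces both values, and run the normal fasted and fed simulations.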